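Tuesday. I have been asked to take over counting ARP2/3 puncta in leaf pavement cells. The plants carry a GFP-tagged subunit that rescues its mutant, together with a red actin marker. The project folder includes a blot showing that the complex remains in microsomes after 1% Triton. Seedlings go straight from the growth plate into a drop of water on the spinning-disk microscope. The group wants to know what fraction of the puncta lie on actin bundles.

An image can only show the protein that is still in the cell when the picture is taken. For ARP2/3, that becomes a concern during immunostaining, because detergent can remove it from aldehyde-fixed cells. The microsome blot would offer no reassurance there. I would crosslink with 400 µM MBS for 20 minutes, keep 200 µM MBS in the aldehyde fixative for an hour, and then permeabilize with dilute Triton. I would not trust an untested switch to saponin to do that job.

These seedlings, though, are alive and mounted in water. Their membranes are intact and they never meet detergent, so nothing can leach the complex out. Ordinary live imaging is right, and I have no use for a crosslinker.

1. I will mount each seedling under a coverslip with spacers and image it promptly, since pressure and prolonged mounting can disturb actin.
2. I will check autofluorescence in plants without either marker, and bleed-through in plants with only one.
3. I will choose low laser power, avoid saturation, and hold the settings constant.
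4. I will record both colors in quick succession at each cortical plane, so that streaming does not shift puncta between channels.
5. I will detect puncta and outline bundles with the same rules throughout, then divide the number of puncta touching bundles by the total.
6. I will compare that fraction with the one for random positions within the cortical cytoplasm, because a crowded cell produces overlap by chance.
7. I will average the cells within each seedling and use seedlings as replicates.

In the write-up I will call the result an association with actin. A punctum sitting on a bundle does not establish that it is nucleating filaments. I can book the microscope and use the existing mounting routine.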